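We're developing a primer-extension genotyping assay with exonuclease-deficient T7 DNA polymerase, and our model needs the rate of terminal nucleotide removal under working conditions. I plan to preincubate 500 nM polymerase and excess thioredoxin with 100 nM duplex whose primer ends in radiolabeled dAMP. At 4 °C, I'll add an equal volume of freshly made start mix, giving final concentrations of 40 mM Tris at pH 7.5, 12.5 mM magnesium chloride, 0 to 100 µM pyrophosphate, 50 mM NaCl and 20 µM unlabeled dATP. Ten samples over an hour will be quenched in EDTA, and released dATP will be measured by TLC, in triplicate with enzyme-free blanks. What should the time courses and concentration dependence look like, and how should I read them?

You should see pyrophosphorolysis convert the terminal label into dATP. After mixing, 250 nM polymerase should bind most of the 50 nM duplex, and each primer can release its label only once. I would therefore expect roughly single-exponential curves, with faster rises at higher pyrophosphate. The 400-fold excess of unlabeled dATP makes reincorporation of label negligible and refills the vacated position. Your range may well lie below saturation, so the rates could increase almost linearly, and the slowest curves may not plateau within an hour.

Other sources of released label are mostly distinguishable. Residual exonuclease would give dAMP, which TLC separates from dATP. Pyrophosphate contaminating the dATP would give release with none added, which your zero point reveals, and the blanks cover chemical breakdown. Magnesium pyrophosphate precipitation seems unlikely to matter much in a fresh mix at these concentrations.

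Slow release is harder to interpret. If the next template base is T, the polymerase will rapidly add unlabeled dAMP and bury the label. If it is another base, dATP should compete only weakly, although slow misincorporation could lower the plateau. Burial would look like a resistant terminus, and TLC alone would not explain it. You haven't given the sequence, so this may already be designed out.

Confirm from the sequence that the next template base is not T, then run the experiment as planned. Fit the blank-corrected fraction released to an exponential, using initial slopes as a fraction of total label for curves that barely bend. Plot the rates against pyrophosphate, and if the plot is straight, report its slope as a second-order constant without extracting a maximum rate or Kd. Where plateaus fall well short of complete release, trust the initial slopes over the fitted constants. These values describe 4 °C and will probably underestimate removal in a warmer assay.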